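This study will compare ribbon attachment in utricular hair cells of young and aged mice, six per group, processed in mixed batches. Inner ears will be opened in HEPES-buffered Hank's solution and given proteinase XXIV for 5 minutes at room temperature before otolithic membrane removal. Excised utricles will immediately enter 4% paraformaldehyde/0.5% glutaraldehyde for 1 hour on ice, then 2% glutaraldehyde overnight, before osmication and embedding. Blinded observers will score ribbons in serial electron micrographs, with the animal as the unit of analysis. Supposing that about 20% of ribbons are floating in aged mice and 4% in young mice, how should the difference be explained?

I'll follow a ribbon from the living hair cell to the score sheet. It starts anchored at the active zone, then spends the dissection and five minutes of protease treatment in unfixed tissue. Could it come loose there? The protease acts outside the cell, mainly on the otolithic membrane's attachments, whereas the ribbon's anchor is cytoplasmic and lies deep in the epithelium. An indirect effect through cell stress is conceivable, but it would have to release about one ribbon in six within minutes, and selectively in aged cells. Young tissue gets the same treatment and shows only 4% floating from all causes. Without swollen terminals or damaged cells accompanying the floating ribbons, I think that is unlikely.

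Next, aldehydes crosslink the ribbon in place, with quick access in so thin a tissue, and osmication and embedding give it little chance to move. Sectioning could leave its attachment in a neighbouring slice, making an anchored ribbon look free, especially if aged ribbons are larger. Serial sections address this, provided each ribbon is followed to its ends.

Finally, the ribbon enters a fraction, so I wonder about those no longer there to count. Could loss of attached ribbons alone raise the floating share? Going from 4:96 to 20:80 is a sixfold change in odds, which would require losing about 83% of attached ribbons while keeping every floating one. That would be a drastic and obvious loss, so it is unlikely to be the main explanation.

I would therefore explain the difference as a real age-associated increase in unanchored ribbons, consistent with impaired attachment or altered ribbon turnover in aged hair cells. I would report attached and floating counts per cell, by hair cell type and region. The micrographs cannot say whether these ribbons detached or formed without docking, but the age difference stands.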